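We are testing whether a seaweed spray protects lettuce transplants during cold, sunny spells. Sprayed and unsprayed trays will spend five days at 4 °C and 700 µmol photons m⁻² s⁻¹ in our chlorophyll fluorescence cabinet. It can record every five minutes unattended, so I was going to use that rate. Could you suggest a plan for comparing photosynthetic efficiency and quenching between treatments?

Change the interval from five minutes to 60 before you do anything else. Every recording fires a saturating pulse, and in cold, brightly lit Arabidopsis, measuring more than once an hour can cause substantial inhibition despite adding very little light. If lettuce responds similarly, you would partly be testing whether seaweed protects against your cabinet.

Record a warm baseline day, then continue the same schedule in the cold. Take Fo and Fm before dawn for Fv/Fm = (Fm − Fo)/Fm. From the hourly readings, calculate ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. If you add a dark step to see how much quenching relaxes, hold it to about two minutes, since longer interruptions may also stress the transplants.

The evidence for this limit is only preliminary, and lettuce may differ. Keep some sprayed and unsprayed plants in matching cold and light, away from daytime pulses. Compare their predawn Fv/Fm with that of the hourly plants each day, and their ΦPSII once on day five. Lower values in the hourly plants mean you should space readings further apart.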